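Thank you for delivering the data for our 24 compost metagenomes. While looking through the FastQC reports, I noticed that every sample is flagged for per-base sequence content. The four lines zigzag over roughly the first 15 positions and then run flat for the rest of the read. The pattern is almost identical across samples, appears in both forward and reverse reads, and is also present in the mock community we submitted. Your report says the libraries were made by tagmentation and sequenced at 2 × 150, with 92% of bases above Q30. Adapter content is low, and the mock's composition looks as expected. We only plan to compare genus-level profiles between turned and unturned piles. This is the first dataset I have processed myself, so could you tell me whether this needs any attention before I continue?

No, this needs no attention, and you can carry on. The transposase used in tagmentation has a slight preference for certain sequences where it cuts, so the first 15 or so bases of both reads have an uneven composition. FastQC expects an even one and flags nearly all such libraries. The bases are real and correctly called, so there is no need to crop them, and your mock's expected composition is good evidence that the profiles are sound.

For your comparison, I would continue as follows:

1. Run fastp for routine adapter and quality filtering, keeping reads of at least 50 bases. The FastQC flag will remain afterwards.
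2. Classify with Kraken2 and estimate genus abundances with Bracken, using the same database and settings throughout, including for the mock. A large unclassified fraction is normal for compost.
3. Compare turned and unturned piles using Bray-Curtis distances and PERMANOVA. If several samples came from one pile, treat the pile as the replicate.

Any unexpected trace genera in the mock will help you choose a sensible minimum abundance cutoff.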